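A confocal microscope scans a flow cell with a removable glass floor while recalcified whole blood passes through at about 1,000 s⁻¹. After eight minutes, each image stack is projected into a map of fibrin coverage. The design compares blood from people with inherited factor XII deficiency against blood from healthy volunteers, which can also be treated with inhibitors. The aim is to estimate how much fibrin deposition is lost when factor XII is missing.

Let B be healthy coverage on a surface, and let R be the coverage remaining without factor XII activity. The measurable loss is Δ = B − R. Since R cannot be negative, Δ cannot exceed B. Collagen alone produces little fibrin in eight minutes, so even complete dependence would yield a small loss.

Immobilised tissue factor (TF) increases B. If it bypassed factor XII entirely, R would rise to match. Under these conditions, however, R can remain well below B, making Δ larger. It follows that collagen with TF should be the primary surface.

Comparing losses requires both coatings. Deposit twin 2 µL spots of 50 µg/mL fibrillar collagen I, rinse an hour later, overlay the downstream one with about 500 pM TF, and block. Onset advances as TF increases, so titrate in healthy blood with vehicle and corn trypsin inhibitor (CTI), placing most vehicle fibrin growth in the final four minutes.

Because people differ, also estimate R within each healthy donor. Run vehicle, any test inhibitor, CTI (40 µg/mL at collection), inactivated factor VIIa (1 µM), and both reference blockers. Just upstream of the cell, add one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂ per ten parts blood. Scan platelets and fibrin every two minutes, exclude platelet-bound fibrinogen by thresholding, and time the first fibrin.

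On each surface, compute Δ as vehicle minus inhibited coverage, or healthy minus deficient coverage. Then take Δ(with TF) − Δ(without TF). State B, and avoid Δ/B near background.

The premise of partial dependence has limited support, and laboratories' findings conflict, so test it. TF should accelerate fibrin, inactivated factor VIIa should suppress it, and combined blockade should surpass either blocker. If CTI leaves B unchanged, retitrate TF before interpreting patient samples. The argument is not established for venous shear, soluble TF, greater TF densities or static plasma.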